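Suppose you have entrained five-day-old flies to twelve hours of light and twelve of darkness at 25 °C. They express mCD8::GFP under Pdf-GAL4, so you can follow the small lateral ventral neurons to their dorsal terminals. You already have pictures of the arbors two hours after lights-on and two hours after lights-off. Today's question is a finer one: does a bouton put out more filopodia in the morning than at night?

Most of you would fix both batches, stain for GFP and start counting. The arbors would look excellent, but the many slender filopodia on these boutons are lost during fixation, probably because they are poorly stabilised. Morning and night could then look alike, and neither brighter antibodies nor super-resolution would bring the missing structures back.

Instead, record the GFP's own fluorescence in fresh, unfixed brains. Take one fly at a time and dissect in saline without tugging the dorsal surface. Stick the brain to poly-lysine-coated glass, still in saline, posterior side towards a water-immersion lens. Collect fast stacks at low power. Fifteen minutes from dissection is a reasonable starting limit, which you should test by imaging repeatedly and watching for beading, swelling or drifting counts.

Offset the light cycles of two incubators so that you can alternate morning and night flies. Hold both at 25 °C and use the same reporter dose, because temperature and membrane labels may each influence remodelling. Finally, count blind, and let each brain contribute one value for filopodia per bouton.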